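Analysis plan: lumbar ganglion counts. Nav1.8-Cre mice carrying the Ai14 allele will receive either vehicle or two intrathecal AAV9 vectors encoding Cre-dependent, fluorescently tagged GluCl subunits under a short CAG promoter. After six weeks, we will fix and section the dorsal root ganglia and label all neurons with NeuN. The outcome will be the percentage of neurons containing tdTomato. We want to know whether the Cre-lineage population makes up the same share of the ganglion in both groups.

These vectors cause a counting problem when the outcome is the viral tag itself. That tag stains weakly in fixed ganglia, so antibody counts need checking against uninjected tissue and may have to be replaced by RNAscope. Our outcome, however, is tdTomato from the Ai14 allele. This abundant reporter fills the cell body, and its visibility does not depend on the GluCl tags. Ordinary fluorescence counting is appropriate, and we will proceed as follows.

1. We will collect the same lumbar levels from every mouse, fix them for the same time, and code the samples to conceal treatment.
2. We will take regularly spaced sections from a random starting point, far enough apart that no neuron appears twice.
3. We will detect NeuN in the far-red channel and add a nuclear stain. The tdTomato will be imaged by its native fluorescence, with constant settings that avoid saturation.
4. We will outline NeuN-positive cells with a visible nucleus while the red channel is hidden, so that reporter brightness cannot influence which cells are included.
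5. We will set a single threshold between the bright and unlabelled populations and apply it to all images. Red fibres passing beside a cell will not make that cell positive.
6. For each mouse, we will divide the number of tdTomato-positive neurons by the total number of neurons scored and multiply by 100.
7. We will report the difference between group means with a 95% confidence interval, treating the mouse as the experimental unit.

The result will describe the share of neurons with a history of Cre activity. We will make no claim from it about viral transduction or channel function. Native tdTomato fluorescence will therefore be the readout for all animals, with no in situ hybridisation step.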